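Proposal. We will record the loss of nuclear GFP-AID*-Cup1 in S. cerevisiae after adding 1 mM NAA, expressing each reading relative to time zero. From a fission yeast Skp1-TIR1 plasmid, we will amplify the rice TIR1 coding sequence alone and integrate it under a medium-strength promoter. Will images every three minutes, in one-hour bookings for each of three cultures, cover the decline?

Review. Parts taken from another organism's optimised system can bring along modifications that behave differently in their new host. Attached Skp1 is one: in budding yeast it preserves the reporter's baseline but, for unknown reasons, extends nuclear clearance to about two hours, which would overrun these bookings.

That delay requires Skp1 to be part of the receptor, and this cloning leaves it behind. The strain will make plain TIR1, so expect clearance in roughly 20 minutes. Its starting signal will be about 30% lower, which the normalisation accommodates. Three-minute intervals over one hour will capture both the fall and the plateau, so book the sessions as proposed.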